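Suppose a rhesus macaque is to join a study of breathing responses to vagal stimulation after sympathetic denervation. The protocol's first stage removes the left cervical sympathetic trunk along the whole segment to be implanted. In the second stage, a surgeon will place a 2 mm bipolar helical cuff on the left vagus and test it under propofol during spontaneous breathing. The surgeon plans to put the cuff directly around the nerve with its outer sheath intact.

**Question 1. When can cuffing an intact vagus stimulate a second nerve?**

It can happen when the sympathetic trunk lies alongside the vagus, as is usual in the left neck of rhesus macaques, or merges with it, as in a minority. The cuff may then enclose both, which on limited evidence appears able to raise heart rate. Surgeons normally separate them first, opening the sheath only for merged nerves.

**Question 2. Is separation needed in this animal?**

No. By the time of implantation, the trunk is gone from the entire segment, leaving none there to enclose. Opening the sheath would risk injuring vagal fiber bundles with nothing to separate.

**Question 3. How should the surgeon proceed?**

The ordinary test uses 30-second biphasic trains at 30 Hz and 100 µs per phase, at least 30 seconds apart, stepping up within 0.2–2 mA. Under propofol, breathing normally slows from about 1 mA while heart rate changes little. The surgeon should cuff the vagus with its sheath intact, as planned, and run that test.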